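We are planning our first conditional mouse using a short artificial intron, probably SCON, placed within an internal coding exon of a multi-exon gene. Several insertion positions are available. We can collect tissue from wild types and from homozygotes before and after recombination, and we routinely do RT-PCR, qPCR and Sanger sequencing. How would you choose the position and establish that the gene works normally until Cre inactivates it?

Call the host exon's upstream piece A and its downstream piece B. The cassette's donor survives Cre and can splice directly to the next native exon. At an affected locus, B is missing from some transcripts beforehand and essentially all afterwards. Routine qPCR elsewhere counts these as intact, so the first two steps matter most.

1. Pick a position where B's length is not a multiple of three, and verify that joining A to the next exon produces an early stop. Otherwise, skipping could bypass the cassette's stops and preserve function. Favorable splice predictions do not exclude this.

2. Run qPCR at the junction of B with the next exon and at a distant downstream junction. For each, subtract the reference gene's Ct, then the mean wild-type ΔCt, and calculate 100 × 2^(−ΔΔCt). A lower percentage at the B junction supports skipping.

3. In all three groups, run RT-PCR from the preceding exon to several downstream exons, since one pair may miss an isoform. Skipped products are shorter than wild type by B's length. Retained SCON adds 189 bases before Cre and 55 after. Finding the remnant does not rule out skipping, and a primer inside B cannot reveal skipped RNA.

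4. Sequence weak bands as well as strong ones. A correct full-length band shows only that some message is normal. Bands also present in wild type are probably native isoforms.

5. Look for rare retention with a cassette primer, including a synthetic positive template and reactions without reverse transcriptase. Products connecting the cassette only to B may represent excised RNA.

6. Phenotype against both wild-type and Cre-negative animals, because skipping before Cre may partly impair the allele. After Cre, leftover distant signal can fit a null if B is absent and the frame shifts. Confirm protein loss if you can.

The evidence is limited and differs between laboratories. Some insertions appear to splice normally, and the frequency of skipping is unknown, so let these checks decide for your allele.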